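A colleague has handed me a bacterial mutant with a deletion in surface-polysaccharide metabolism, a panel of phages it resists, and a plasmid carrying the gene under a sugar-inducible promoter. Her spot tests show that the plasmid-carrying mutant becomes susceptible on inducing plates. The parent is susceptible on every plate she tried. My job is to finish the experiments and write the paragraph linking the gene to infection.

An inducing sugar acts on the cell as well as on the promoter, and in a mutant like this it can bring infection back by itself. Her plates would look the same either way, and the parent has no resistance to lose. What I need most is the mutant without the gene on the same inducer.

I cannot argue my way out of that control. A sugar may rescue without any mapped route. Nor would an unchanged bulk polysaccharide reading reassure me, as a little receptor may be enough for plaques.

First, I will plate the wild type, the empty-vector mutant and the complemented mutant together, each with and without inducer. I will spot a dilution series of every phage, since even phages using the same polymer can differ. Efficiency of plating will be the titer on each strain divided by the wild-type titer on the same medium.

Next, I will read the induced empty-vector mutant. If it remains resistant while the complemented strain is sensitive, the gene gets the credit. If it recovers partly, the gene gets only the additional gain. If both are equally sensitive, I have learned nothing about complementation and will repeat with a native promoter or a non-sugar inducer.

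Then I will inspect the uninduced plates. Promoters leak, so rescue there counts in the gene's favor, provided the empty vector gives none.

Finally, I will try the plain mutant on galactose and other sugars. Any glucose used for repression needs matching controls, because it can change infection too. Rescue by a sugar would mean that resistance depends on the medium, while the deletion could still be its cause.

The evidence for this effect is narrow and qualitative, and my mutant may not show it. Until I know, my draft will say that susceptibility returned in the plasmid-carrying mutant with inducer, and that an effect of the inducer has not been excluded.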